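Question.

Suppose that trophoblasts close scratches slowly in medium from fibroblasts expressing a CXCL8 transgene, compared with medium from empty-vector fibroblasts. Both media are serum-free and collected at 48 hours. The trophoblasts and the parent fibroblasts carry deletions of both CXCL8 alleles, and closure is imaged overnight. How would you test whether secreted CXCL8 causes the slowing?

Model answer. The test involves withdrawing a raised signal, which can mislead if cells also rely on its ordinary level. Complete withdrawal then replaces surplus with shortage. This probably happens with ordinary trophoblasts, in which strong chemokine blockade can slow migration and conceal a rescue, so that antibodies need titrating in both media.

That requires a baseline supply to lose, and here there is none. Neither the trophoblasts nor the control fibroblasts can make CXCL8, and no serum is added. Complete neutralization simply reproduces the control's zero.

Use one saturating dose of anti-CXCL8, preincubated with each medium, alongside isotype wells at the same IgG concentration. Compare percentage closure across independent batches. Recovery to the empty-vector level with antibody, but not with isotype, would show that secreted CXCL8 causes the slowing.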